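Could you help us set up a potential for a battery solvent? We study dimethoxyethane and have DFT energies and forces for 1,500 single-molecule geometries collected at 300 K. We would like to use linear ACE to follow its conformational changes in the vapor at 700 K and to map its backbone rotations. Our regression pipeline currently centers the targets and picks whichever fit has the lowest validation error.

Molecular energies lie several eV per atom below those of the free atoms, and ACE's interaction terms vanish when atoms separate. Centering erases that depth. The resulting surface can slope downward over rotations you never sampled, while winning narrowly on validation error.

Your priority is therefore the reference. Run isolated hydrogen as a doublet, and carbon and oxygen as triplets, with your existing DFT settings. Lock the one-body terms to those energies. Subtract the appropriate value for every atom from each total, once only, and fit the remainders jointly with forces. Switch off both centering and the intercept.

Next, add a low-degree pair basis for repulsion and a many-body inner cutoff. Choose the smoothness regularization using extended DFT torsion and stretch scans as well as validation, tolerating somewhat worse forces if false dips disappear.

Finally, test fresh scans, run at 700 K and recompute snapshots with DFT. The benefit for hot dynamics is only inferred from limited scan evidence. Force errors could still grow severalfold, so plan to add hotter training geometries.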